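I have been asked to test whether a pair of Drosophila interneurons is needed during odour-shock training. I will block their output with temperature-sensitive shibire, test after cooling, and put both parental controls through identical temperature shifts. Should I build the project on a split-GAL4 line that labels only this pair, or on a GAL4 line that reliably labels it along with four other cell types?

Heat itself could affect learning, but the parental controls cover that. What bothers me is removing a single contributor while measuring something that several might produce. Whatever remains can supply the result, and the missing contributor gets no credit. On cultured endothelial cells, two proteases trim annexin A2 to almost the same size, so inhibiting either leaves much the same band.

My memory score could be as uninformative as that band. If other neurons cover for the pair, the clean driver will tell me that it is irrelevant. I don't know that this happens in these flies. In worms, though, narrowly targeted HisCl1 silencing of AIA can spare aversive learning, probably through compensation, whereas a broader line loses learning and regains it when HisCl1 is knocked down in AIA.

I'll start with the broader GAL4 line and keep the split line for comparison. If warming impairs learning while sparing odour and shock responses, I'll exempt the pair using GAL80 and confirm with a reporter that the other cells still express. If learning returns, I can report a circuit that includes the pair, even should the split line learn perfectly.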